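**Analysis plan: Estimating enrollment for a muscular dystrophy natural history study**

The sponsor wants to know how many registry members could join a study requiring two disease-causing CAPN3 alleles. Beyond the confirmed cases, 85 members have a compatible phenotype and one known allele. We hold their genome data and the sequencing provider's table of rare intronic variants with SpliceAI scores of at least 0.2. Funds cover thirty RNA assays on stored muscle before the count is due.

The provider's table has already been cut by SpliceAI, so it may omit second alleles that disrupt branchpoints and lead us to undercount eligible people. Such alleles can score modestly or zero, and requesting a lower threshold would not restore them all. We will return to the complete calls.

**Selection.** After quality, frequency and inheritance filtering, three searches will run in parallel. General prediction will cover pseudoexons and other splice defects. BPHunter will identify overlap with experimental and predicted branchpoints 3–100 nucleotides upstream of acceptors. We will accept substitutions and deletions scoring at least 3 out of 10 whose span includes the branchpoint or either preceding base on the transcribed strand. The third search will flag acceptor dinucleotides of any strength created between branchpoint and natural acceptor.

**Ranking.** Whole-motif deletions and branchpoint or −2 changes will head the branchpoint list. Single-branchpoint introns take precedence, followed by the two sites nearest the acceptor in introns with no more than three. Full or relaxed consensus, multiple sources and low population variation raise priority. Pyrimidine swaps at −2 lower it mildly, and conservation can only raise it.

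**Allocation.** Both added classes will have reserved assays, in numbers set by segregation and clinical fit. The merged list will not be ranked by SpliceAI.

**Verification.** The pipeline must first recover published variants of both classes. This check probably flatters sensitivity, because known variants shaped the score. Assays will detect exon skipping and retention extending hundreds of nucleotides or across the intron.

**Reporting.** Candidates will not be counted as eligible, since many will test negative. Eligibility will require phase and clinical classification as well as missplicing. We will describe the count as a minimum, because nonsense-mediated decay can hide abnormal transcripts, insertions are handled poorly, and distal or newly created branchpoints are not covered. The benefit over permissive cutoffs is unquantified, so we will report each search's contribution.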